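## A GFP reporter can hide a weak titration assay

When you titrate Newcastle disease virus (NDV) vaccine vectors by TCID50, it is unsafe to validate the assay with a GFP reporter and assume it carries over. A setup can work for the reporter yet read low for the vaccine construct.

Spike-expressing NDV gives a lower titer on HEK293 in DMEM than on adherent Vero in serum-free VP-SFM. On Vero it forms aggregates and disrupts the monolayer, whereas on HEK293 it mostly causes isolated cell rounding. GFP-expressing NDV gives strong cytopathic effect and similar titers on both by day 7. Both vectors are readable on Vero by day 4, when HEK293 plates cannot yet be scored.

## Titrate on Vero

1. Seed 15,000 Vero cells per well of a 96-well plate in 100 µL VP-SFM with 4 mM GlutaMAX.
2. The next day, replace with 100 µL medium containing 1 µg/mL trypsin and serially diluted virus (1:10, or 1:5 for low titers). Include uninfected controls.
3. Incubate at 37 °C in 5% CO2.
4. On days 4 and 7, score rounding, aggregates and monolayer disruption.
5. Calculate the titer by Spearman–Kärber.

Expect a coefficient of variation of about 35%. Judged by eye alone, VP-SFM makes the damage on Vero more noticeable. Alamar blue gives similar titers, adding objectivity with no demonstrated gain in sensitivity.

## Why the titers might differ

TCID50 depends on both infecting cells and recognizing infected wells. Subtle damage on HEK293 may cause infected wells to be scored negative. Alternatively, the vector may infect or spread less well in that setup, in which case better scoring would not help. Vero in VP-SFM is the more sensitive assay either way.

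## Checking another system

To keep a different setup, titrate one stock of the actual vaccine construct in triplicate on it and on Vero in VP-SFM. Use either if titers agree, and switch to Vero if yours reads lower.

## Limits and default

The titer gap is established for one spike-expressing LaSota vector, with the contributions of cell line and medium unseparated. Other inserts and strains are untested, so assume neither a gap nor agreement. Chicken DF-1 cells show no discernible cytopathic effect by day 7, though this rests on a passing observation without confirmed infection.

By default, titrate NDV vectors on adherent Vero in VP-SFM, and judge any assay with the actual vaccine construct.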